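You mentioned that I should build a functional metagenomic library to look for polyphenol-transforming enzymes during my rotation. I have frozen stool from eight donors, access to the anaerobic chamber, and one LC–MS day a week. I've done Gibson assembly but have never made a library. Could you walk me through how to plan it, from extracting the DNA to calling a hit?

I'd build one pooled fosmid library in E. coli and screen it in pools against two or three substrates. Choose reactions this host can support, such as deglycosylation, ester hydrolysis or double bond reduction. Molybdenum-dependent catechol dehydroxylases will probably be missed.

- Spend the first week incubating each stool anaerobically with about 100 µM substrate, then choose the two or three most active donors. Confirm that your host leaves the substrates alone, and that donor consent and biosafety approval cover the work.
- Extract DNA from about 1 g per donor using lysozyme, proteinase K and SDS, then phenol and chloroform. Use wide-bore tips and avoid bead beating, since you need several micrograms of long DNA.
- End-repair, gel-select fragments around 40 kb without UV exposure, then ligate, package and infect using a CopyControl fosmid kit. Run the kit's control DNA alongside, and allow three weeks, including a retry.
- Titer the library and digest a dozen clones to check insert diversity. Array 5,000 to 10,000 clones as glycerol stocks, borrowing a colony picker if possible, and freeze the rest pooled.
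- Grow clones separately, combine them into pools of 48, and incubate anaerobically with substrate and copy number inducer for 48 hours. Quench with acidified methanol, spin and freeze. At five minutes per injection, 100 to 200 pools take one or two LC-MS days.
- Split positive pools by row and column to find the active clone.

Include vector-only, sterile medium and active stool controls, because polyphenols degrade spontaneously. Before scaling up, check that a known positive clone is detectable at 1 in 48, and shrink the pools if it isn't.

Call a hit when activity repeats in triplicate, follows the fosmid into fresh cells, and gives a product matching a standard by retention time and MS/MS. Then sequence the insert and subclone candidates by Gibson.

If time gets tight, screen for glycosidases on esculin and iron plates, saving LC-MS for confirmation.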